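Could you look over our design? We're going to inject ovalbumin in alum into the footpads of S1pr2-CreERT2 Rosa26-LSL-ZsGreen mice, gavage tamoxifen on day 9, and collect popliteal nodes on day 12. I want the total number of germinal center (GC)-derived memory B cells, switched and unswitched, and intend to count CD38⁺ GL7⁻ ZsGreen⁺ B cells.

That count may be too high. Activated B cells also pick up this label, and three days after tamoxifen about half of labeled memory can show little recent division, unlike GC cells. Findings vary among laboratories, so examine your own mice first.

Add IgD, IgM, CD80 and PD-L2 to the panel, alongside no-tamoxifen and alum-only controls. Mostly switched or CD80⁺ PD-L2⁺ memory, with few labeled CD38⁺ GL7⁺ IgD⁺ cells, means your plan probably works. Failing that, sequence labeled IgD⁺ memory. Keep your plan if substantial mutation is widespread, but treat many near-germline antibodies as a sign of a mixture.

To separate a mixture, breed in the division reporter, Vav-tTA with tetO-H2B-mCherry. Inject 2 mg doxycycline intraperitoneally on day 6, then provide 1 g/L in water with 5% sucrose for six days. Give 12 mg tamoxifen orally on day 9 and harvest as planned. Set mCherry-high on follicular cells and mCherry-low on GC cells. Leave out isotype gates, which lose about half of the highly divided memory, and report the mCherry-low labeled memory as predominantly GC-derived.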